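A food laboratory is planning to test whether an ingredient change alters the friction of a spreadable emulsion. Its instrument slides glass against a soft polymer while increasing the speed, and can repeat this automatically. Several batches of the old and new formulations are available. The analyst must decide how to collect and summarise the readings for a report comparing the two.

Each speed sweep on an emulsion inherits whatever earlier sliding did to it, which apparently includes releasing fat as a film that reduces friction.

**Question 1: Can automatic repeats on one loading serve as replicates?**

They cannot, because the material may differ each time. Every replicate needs a fresh portion, equally rested and never run in, followed by three upward sweeps. The mean of the opening sweeps represents the formulation, with a standard deviation across batches.

**Question 2: If both formulations are treated identically, is it fair to use later sweeps?**

Identical treatment does not ensure identical damage. One formulation may lose much more friction, concealing a real ingredient effect. Keep separate means for sweeps two and three, and assess shear stability from each portion's relative drop between its first and third peaks, (μ₁ − μ₃)/μ₁.

**Question 3: Does a drop prove that the emulsion broke?**

No, the evidence is indirect, and surfaces can also change. Try a stable Newtonian oil on unused surfaces. If its friction falls similarly, condition and clean them before introducing the food.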